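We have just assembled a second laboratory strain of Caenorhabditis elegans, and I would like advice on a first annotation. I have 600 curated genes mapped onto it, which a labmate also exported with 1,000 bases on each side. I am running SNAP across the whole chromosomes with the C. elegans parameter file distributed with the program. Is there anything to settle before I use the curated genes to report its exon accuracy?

You can go ahead as planned. The amount of DNA around exported genes matters when those records are used to train a gene finder. In that case the flanks supply its intergenic model, and their length needs choosing separately for each program. You are using a pretrained parameter file on whole chromosomes. Your labmate's export never enters the model, so cutting it differently would change no prediction.

Run SNAP once and compare its output with the curated genes in chromosome coordinates. Restrict scoring to the interval between each curated start and stop codon, because calls elsewhere may be real genes that you have not curated. Accept an exon only if both ends agree. Report sensitivity as the fraction of reference exons recovered, and specificity as the fraction of predicted exons in those intervals that are correct.

Record the program version and parameter file. Mention also that some of your genes may have been in the original training set, which could make the figures somewhat optimistic.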